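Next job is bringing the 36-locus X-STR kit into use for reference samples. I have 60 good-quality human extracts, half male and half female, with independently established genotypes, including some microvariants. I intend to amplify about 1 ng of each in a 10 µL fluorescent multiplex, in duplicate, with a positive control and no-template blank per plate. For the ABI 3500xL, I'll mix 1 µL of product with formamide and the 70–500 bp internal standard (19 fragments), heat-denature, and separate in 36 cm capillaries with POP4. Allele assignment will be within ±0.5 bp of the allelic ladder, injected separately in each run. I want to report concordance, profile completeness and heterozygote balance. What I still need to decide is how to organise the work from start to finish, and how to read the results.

I can run this as planned, and should expect complete, concordant profiles from nearly all the extracts.

First I will confirm spectral calibration, quantify the DNA, and fix analytical, stutter and balance thresholds. The 120 amplifications plus controls fit on two plates, with duplicates on separate plates and both sexes on each. After electrophoresis, I will check the size standards, ladders, positives and blanks, then call genotypes blind to the known results.

Could migration differences between capillaries or injections misassign an allele? Each sample carries its own 19-fragment standard, which corrects for those shifts, and each run has a ladder. Remaining sizing variation is typically around 0.1–0.2 bp, comfortably inside the ±0.5 bp window. Even a one-base microvariant would need to shift by more than half a base to enter its neighbour's bin, so the design already handles this.

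I will report concordance as matching genotypes over those compared, listing microvariants separately and recording agreement between duplicates. Completeness will be the proportion of expected alleles detected, alongside the percentage of full profiles. Heterozygote balance will be the lower peak divided by the higher, summarised per locus in heterozygous females, since males normally have one allele per X locus. Ratios mostly above roughly 0.6–0.7 would be satisfactory.

Any discordant or incomplete result will be reinjected, then reamplified if necessary. Full concordance, complete profiles and good balance will support adopting the kit for reference samples.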